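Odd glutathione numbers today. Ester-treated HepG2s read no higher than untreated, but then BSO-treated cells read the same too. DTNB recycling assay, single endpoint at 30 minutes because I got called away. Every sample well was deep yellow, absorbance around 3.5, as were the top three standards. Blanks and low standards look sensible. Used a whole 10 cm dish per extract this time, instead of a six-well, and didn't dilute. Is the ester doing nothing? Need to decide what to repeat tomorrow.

You can't tell yet, because the assay was saturated. An absorbance of 3.5 is at the reader's ceiling, and concentrated extracts left for 30 minutes can exhaust the reagents. Even BSO-treated cells could retain enough glutathione to max it out. The sensible blanks and low standards suggest that the reagents are fine.

If you have extract left, repeat only the assay. Acid-deproteinized extracts should be fine overnight at minus 80°C.

1. Dilute untreated, ester and BSO extracts 1:10, 1:30 and 1:100. A 10 cm dish holds about six times as many cells as one six-well, so expect to need substantial dilution.
2. Make fresh standards in the same final buffer and acid concentration as the samples, since acid inhibits the reductase.
3. Read at 412 nm every 30 seconds for about five minutes, starting as soon as you add the last reagent. Use the initial linear slopes, ideally below an absorbance of about 1.5. A kinetic program also protects you if you're called away again.
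4. Accept dilutions that fall within the standard curve and agree after correction, then normalize to protein or cell number.

Use BSO as your check. Around 100 to 500 µM for 24 hours should lower glutathione substantially. If it still matches untreated with everything in range, check the BSO stock and treatment before judging the ester.

If BSO works but the ester shows no increase, that may be real, because HepG2 cells already have plenty of glutathione. The better test is whether the ester restores it in BSO-treated cells. Try fresh glutathione ethyl ester at 2 to 5 mM for about four hours, checking the medium's pH, and wash three times with cold PBS so that carryover doesn't look like uptake.

If there's no extract left, go back to six-wells and set up untreated, ester, BSO and BSO plus ester in triplicate. Starting the BSO today would let you harvest tomorrow.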